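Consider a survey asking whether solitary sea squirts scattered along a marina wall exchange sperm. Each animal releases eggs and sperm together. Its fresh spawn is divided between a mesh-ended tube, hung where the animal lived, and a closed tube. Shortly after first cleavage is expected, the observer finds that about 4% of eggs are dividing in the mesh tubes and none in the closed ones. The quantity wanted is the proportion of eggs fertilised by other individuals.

The usual estimate is open minus closed, and its flaw is the assumption that the closed tube reveals all the selfing in the open one. Unless the species is strongly self-incompatible, the resulting error can equal the entire estimate.

Each open tube receives parental sperm for certain and outside sperm only perhaps. Write its fertilised proportion as F = S + X, where S is selfed and X is outcrossed. Subtracting the control value C gives X + (S − C), which equals X only if C = S.

That equality can fail because individuals may differ in self-compatibility, conditions differ between tubes, and selfing may begin after the control is scored. Thus F = 0.04 with C = 0 fits any X from zero to 0.04.

Inheritance supplies the missing information. An outcrossed larva carries alleles its mother lacks. A selfed larva has only hers, and stays heterozygous at each of her heterozygous loci with probability one half. A mitotic clone keeps nearly all of them. Genotypes therefore give the outcrossed fraction p, and X = F × p.

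To obtain p, proceed as follows.

1. Separate the families, note spawning times, and sample donors and neighbours.
2. Keep matched closed tubes, plus washed, sperm-free eggs to reveal parthenogenesis.
3. Stage embryos at the normal time and several hours later. Delayed selfing rests on slight evidence from corals, so look for fresh cleavage in your own closed tubes.
4. Isolate early embryos, rear them to larvae, and type them and the adults at several hundred SNPs.
5. Assign paternity in two programs checked on known crosses, permitting the mother as father, typing errors and unknown sires. Confirm the inheritance patterns above, remembering that sperm-triggered meiotic parthenogenesis can resemble selfing.

If none of n larvae is outcrossed, solving (1 − p)^n = 0.05 gives an upper limit for p near 3/n, which is optimistic with few families. Without genotypes, all that follows is 0 ≤ X ≤ F.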